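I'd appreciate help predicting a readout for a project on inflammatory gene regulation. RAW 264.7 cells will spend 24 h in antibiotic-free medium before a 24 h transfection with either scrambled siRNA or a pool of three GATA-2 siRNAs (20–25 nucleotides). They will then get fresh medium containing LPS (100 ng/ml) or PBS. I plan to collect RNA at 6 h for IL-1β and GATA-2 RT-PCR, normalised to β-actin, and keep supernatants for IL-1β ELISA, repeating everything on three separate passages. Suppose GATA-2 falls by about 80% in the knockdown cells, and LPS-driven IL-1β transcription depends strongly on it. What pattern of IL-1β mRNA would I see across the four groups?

Let's draw four bars, scrambled and GATA-2 siRNA, each with PBS or LPS. Resting RAW 264.7 cells contain very little IL-1β mRNA, and 6 h of LPS at 100 ng/ml should induce it strongly.

We should ask whether transfection could switch the gene on first, since macrophages sense foreign RNA. To obscure our pattern, that response would have to approach the one from LPS, which is often roughly a hundredfold or more. Short duplexes are generally much weaker stimuli, and we change the medium before stimulation. Both siRNAs also have their own PBS group, so we would see any substantial sequence-specific activation. A slightly raised baseline is plausible, but a reordering of the bars is unlikely.

Next, has the protein had time to fall if we measure only its message? GATA-2 is short-lived, so it should largely follow its mRNA down during the 24 h transfection. The remaining fifth, together with NF-κB and other LPS-activated factors, should still support some transcription.

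So we expect low or barely detectable IL-1β mRNA in both PBS groups, a large rise with scrambled siRNA plus LPS, and a markedly smaller rise with GATA-2 siRNA plus LPS, probably still above baseline. The reduction need not be exactly 80%, because transcription need not scale linearly with GATA-2. We may see this pattern clearly even if the ELISA reads low, since these cells release little mature IL-1β with LPS alone.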